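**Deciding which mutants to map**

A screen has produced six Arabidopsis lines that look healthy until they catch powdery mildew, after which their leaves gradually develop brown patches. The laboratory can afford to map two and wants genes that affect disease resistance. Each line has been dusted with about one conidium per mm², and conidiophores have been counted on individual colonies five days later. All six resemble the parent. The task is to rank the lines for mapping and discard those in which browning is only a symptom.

A ranking made from these counts could discard the very lines the laboratory wants. Mildew feeds on living cells, so resistance that accompanies tissue death may be invisible until that tissue dies. A light inoculum can also weaken the browning and postpone it by several days. The colonies were probably counted before the plants had fully responded.

Measure reproduction again before ranking. The dose and harvest date matter most.

1. Inoculate three-week-old mutants and their parent together at about 100 conidia/mm². Check deposition on agar-coated coverslips set between the pots.
2. Photograph leaves to follow their green, yellow and brown fractions, and confirm that uninoculated plants stay free of lesions.
3. On day seven, take at least ten leaves per line, each from a different plant, and stain with trypan blue. For lines with different timing, let a pilot place the harvest about three days after lesions appear.
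4. Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Include dead and empty fields, since omitting them would hide the effect.
5. Colonies merge at this dose, so calculate conidiophores/mm² = total count ÷ (number of fields × field area). Each plant is one replicate.
6. Run a parallel set at about 1 conidium/mm², measuring hyphal length through day four and conidiophores per colony on day five.
7. Repeat with an independent inoculation.

Now rank lines by their sporulation per area relative to the parent, and map those with the largest reproducible reductions. Normal early growth followed by poor sporulation suggests late-acting resistance. Discard a line only if it sporulates normally despite lesions that formed well before harvest.

These settings rest on narrow evidence, and the separate contribution of dose is uncertain. To check it, compare genotypes per area at 1, 20 and 100 conidia/mm² on both days five and seven. Even a clear reduction does not prove that necrosis causes the resistance.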